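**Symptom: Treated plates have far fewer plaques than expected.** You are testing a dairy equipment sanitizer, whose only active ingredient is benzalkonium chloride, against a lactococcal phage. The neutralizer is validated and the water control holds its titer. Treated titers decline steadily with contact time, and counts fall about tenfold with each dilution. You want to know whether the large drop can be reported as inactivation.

One plaque can come from a single phage or from a whole clump of them. Plaque loss can therefore exaggerate kill when a sanitizer aggregates intact particles, as polymeric biguanide (PHMB) can, with erratic titers across times or dilutions as the warning. Your product is benzalkonium chloride, and it is giving the consistent curves typical of that chemistry, so the ordinary calculation is adequate. Calculate each titer as plaques ÷ (mL plated × total dilution, including the neutralizer step). Report log₁₀(control titer ÷ treated titer) as inactivation, stating the dose and contact time.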